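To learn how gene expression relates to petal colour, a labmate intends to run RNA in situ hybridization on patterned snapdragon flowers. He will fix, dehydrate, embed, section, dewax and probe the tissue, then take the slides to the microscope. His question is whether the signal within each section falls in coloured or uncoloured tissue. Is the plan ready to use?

The customary workflow saves microscopy for the end, by which time the colour he needs may have gone. It is tempting to assume that soluble pigments wash out during fixation and dehydration anyway. In snapdragon, however, magenta and yellow can remain visible in wax and then be lost during dewaxing and later treatments, though this rests on little evidence.

He should view the sections in wax, photograph any colour, and label the images so that each can guide interpretation of the same section after hybridization. With that addition, he should go ahead.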